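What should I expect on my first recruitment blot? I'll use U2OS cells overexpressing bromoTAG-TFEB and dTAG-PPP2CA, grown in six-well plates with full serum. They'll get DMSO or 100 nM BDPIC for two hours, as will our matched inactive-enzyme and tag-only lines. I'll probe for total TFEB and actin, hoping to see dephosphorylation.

You're pulling an enzyme onto a tagged substrate with a compound, and such compounds sometimes reduce the substrate's amount instead of changing its state. That depends on the particular combination of target, tag and ligand. TFEB fused to Halo and treated with a chloroalkane bridge fades with dose and never detectably shifts, for reasons not yet pinned down.

Your cells, however, use bromoTAG and the non-covalent BDPIC. That pairing is already established for TFEB and PPP2CA in this cell line, with either partner carrying the bromoTAG, so the ordinary expectation holds.

Go ahead as written. With active enzyme and BDPIC, expect TFEB to migrate faster than in the DMSO lane, while the two control lines stay unshifted. With the tags the other way round and the proteins overexpressed, the response peaks within about half an hour, so two hours should be ample. Read that shift as dephosphorylation.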